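To find ketones among the thousands of compounds in natural organic matter, analysts convert them to amines that a mass spectrometer can recognize. Conversion climbs with reagent dose and then, for unknown reasons, falls. A poor signal may therefore call for less reagent. More generally, low output alone cannot tell you which way to adjust a process that has an optimum.

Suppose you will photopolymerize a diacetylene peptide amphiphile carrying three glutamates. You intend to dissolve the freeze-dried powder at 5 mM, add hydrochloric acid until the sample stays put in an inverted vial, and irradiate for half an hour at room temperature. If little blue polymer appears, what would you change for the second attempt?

Notice that the driving agent is added generously, with no milder version for comparison, so its best dose may already have been passed. The cases match in pattern, with no shared mechanism implied.

| Ketone labelling | Peptide polymerization |
|---|---|
| Reagent dose | Acid added |
| Amine signal | Polymer absorbance |
| Overdose resembles underdose | Excess assembly may resemble insufficient assembly |

Adding further acid could thus deepen the problem and persuade you that the peptide is useless.

The point to learn is that gelling these amphiphiles by suppressing their charge can decrease polymerization. The reaction seems to demand a particular geometry, which the inverted vial does not test. For one glutamate-bearing sequence, the best preparation is an easily pipetted liquid at pH 7, while pH 9 barely reacts. Make your second attempt at pH 7 in salt-free water, flanked by pH 5 and 9 because sequences may differ. Record spectra from 30 seconds to one hour, and choose by the area under the absorbance curve between 400 and 700 nm.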